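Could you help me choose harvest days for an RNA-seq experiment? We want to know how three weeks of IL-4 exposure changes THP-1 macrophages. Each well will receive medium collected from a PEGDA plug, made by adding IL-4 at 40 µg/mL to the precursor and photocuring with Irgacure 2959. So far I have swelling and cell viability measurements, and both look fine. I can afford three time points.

Sequencing now could mislabel essentially untreated cells as IL-4-exposed, because radical curing can leave only a percent or two of dilute cytokine detectably releasable.

Make protein-free plugs containing 5% 3-sulfopropyl acrylate potassium salt, whose negative charges slow IL-4's escape. Wash for five days, sterilise and rinse. Then load each in five times its cast volume of 2 µg/mL IL-4 for 24 hours at 37 °C.

Harvest on days 2, 10 and 21, provided a pilot ELISA shows adequate concentrations throughout and late medium induces CCL18 as well as matched fresh cytokine does.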